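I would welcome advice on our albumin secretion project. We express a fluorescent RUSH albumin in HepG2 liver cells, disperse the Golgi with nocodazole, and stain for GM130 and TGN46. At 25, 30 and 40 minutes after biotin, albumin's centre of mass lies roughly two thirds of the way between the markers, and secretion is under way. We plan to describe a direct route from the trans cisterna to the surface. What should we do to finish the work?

Extend the chase to at least 60 minutes before describing that route. Choose an endpoint when the ER has cleared but the stacks remain visible. Cycloheximide limits new synthesis, though stored albumin must still drain.

This matters because your measurement is a weighted mean. One third newly arrived at the cis face plus two thirds in the trans-Golgi network (TGN) would give exactly your reading. Include galactosyltransferase as a trans reference, and ask whether albumin first matches it and then moves beyond it.

Next, prepare 30-minute samples for immunogold electron microscopy. Orient more than 15 stacks with GM130, and score the percentage of gold in each cisterna and the tubulovesicular TGN beyond. Peaks at both ends would expose a misleading mean.

Finally, insert a furin site that gives a clear size shift, and blot lysate and medium over time. Largely uncut cellular reporter with only cut secreted reporter favours TGN passage, though cleavage alone is not decisive.

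This reasoning rests mostly on HeLa cells, and experience elsewhere is mixed, so require agreement among all three tests in HepG2.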